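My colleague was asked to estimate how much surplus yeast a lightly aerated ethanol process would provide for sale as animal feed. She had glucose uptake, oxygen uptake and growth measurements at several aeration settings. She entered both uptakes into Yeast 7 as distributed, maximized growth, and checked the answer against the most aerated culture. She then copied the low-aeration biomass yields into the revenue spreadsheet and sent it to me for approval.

The revenue estimate is probably too high and should be recalculated. Using both uptakes was right, but Yeast 7 contains an unsupported mitochondrial aspartate transport reaction, r_1117, that lets an internal loop boost growth at high glucose-to-oxygen ratios. The process operates in that range, and her check on the most aerated culture would be unlikely to expose the error.

I asked her to set the bounds of r_1117 to (0, 0) at all settings, leaving the genuine aspartate-glutamate exchanger alone. She should then graph the growth errors of both versions against the uptake ratio. Less overprediction at low aeration, with little change elsewhere, would support the edit for her strain.

Any excess remaining in that range calls for minimizing total absolute flux in the worst case, with growth held at its maximum. Loops still carrying far more flux than substrate uptake need checking against their proteins' known functions. She should remove unsupported steps one by one and repeat all settings after each. Adjusting ATP maintenance or discounting the yields first would merely hide the fault inside the forecast.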